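Dear colleague,

Preparing a sample can remove the very thing you hope to measure. Rice leaves, briefly fixed and then made transparent for microscopy, can lose their fluorescent proteins, possibly because the fixative penetrates poorly. The tissue looks beautifully clear while positive cells go uncounted.

Likewise, the bacterial enzyme formate hydrogenlyase, purified without oxygen under some hydrogen, keeps its hydrogenase activity but sheds a loosely held subunit, possibly because hydrogen weakens the contact. In both cases, apparent success conceals a loss. Now to your plan.

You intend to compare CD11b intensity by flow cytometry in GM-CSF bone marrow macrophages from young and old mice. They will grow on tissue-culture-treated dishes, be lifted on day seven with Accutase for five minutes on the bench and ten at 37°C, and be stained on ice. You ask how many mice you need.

Your harvest also acts on the material being measured, and exposed parts usually suffer first. A healthy suspension is your clear leaf, and CD11b your missing subunit. This warm digestion lowers its staining, probably by proteolysis. The two ages need not lose equally, and extra mice cannot correct that bias.

Accutase is not neutral towards markers, so settle the harvest first. Give each dish ten timed minutes at room temperature, which keeps CD11b comparable to an enzyme-free harvest. Collect loose cells into cold medium with 10% serum, gently scrape the rest, and pool them. Check parallel dishes against EDTA on ice for 15 minutes plus scraping, then calculate your numbers from the variation between mice harvested the bench way.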